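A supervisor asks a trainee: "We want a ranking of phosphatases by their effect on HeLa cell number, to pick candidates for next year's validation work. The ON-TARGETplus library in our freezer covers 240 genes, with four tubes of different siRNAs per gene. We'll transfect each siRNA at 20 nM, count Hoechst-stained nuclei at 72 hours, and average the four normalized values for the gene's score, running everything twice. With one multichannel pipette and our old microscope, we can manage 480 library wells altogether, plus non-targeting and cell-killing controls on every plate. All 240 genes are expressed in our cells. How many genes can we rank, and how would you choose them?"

As written, each gene takes four siRNAs in two runs, or eight wells, so 480 wells accommodate 60 genes. Since all 240 are expressed, expression offers no basis for trimming the list, and choosing by prior interest would leave three quarters of the library untested.

That arithmetic assumes that each siRNA needs its own well. Separate wells earn their cost when agreement between sequences is used to distinguish true effects from off-target ones. Here, however, the four values are simply averaged, and validation comes next year. The screen needs only one score per gene, and four tubes can be combined into one transfection, though results differ between labs on whether a pool scores genes as reproducibly as the four-well average. One pool per gene, run twice, takes 240 × 2 = 480 wells.

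Dilution is the first concern. At 20 nM total, each siRNA is present at 5 nM, which is ordinarily enough for an effective duplex in readily transfected HeLa cells, and all four target the same transcript. ON-TARGETplus reagents are routinely used in such pools.

A second concern is that one toxic sequence could make a pool look like a hit. Lower individual concentrations and the reagents' chemical modification reduce that risk without removing it, but a toxic sequence would also distort a four-well average. Pooling does lose the chance to spot the outlier immediately. Such a false lead can be removed during validation, whereas a strong candidate among 180 untested genes would never get there.

The remaining cost is handling. Making the pools takes 960 transfers, done once for both runs, or 120 with an eight-channel pipette if the tubes are suitably racked. The numbers of wells transfected and imaged stay the same, as do the plate controls.

All 240 genes can therefore be ranked, with no preselection. Pool each gene's four siRNAs at 20 nM total and run the screen twice, keeping the remaining individual stocks so that validation can begin by testing the top candidates' siRNAs separately.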